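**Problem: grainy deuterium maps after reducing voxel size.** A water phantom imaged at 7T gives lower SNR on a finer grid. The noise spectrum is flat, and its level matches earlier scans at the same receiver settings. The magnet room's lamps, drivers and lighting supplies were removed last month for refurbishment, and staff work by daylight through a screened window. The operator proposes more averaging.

The lighting drivers and supplies have been physically removed. Lighting can add deuterium noise when those electronics stay energised behind switched-off lamps, which is why noise tests normally need a breaker-off reference. Here there is nothing left to isolate, and smaller voxels explain the weaker signal.

**Remedy:** Go ahead and average more. Keep the RF door closed and multiply the current number of averages by (target SNR / current SNR)². Doubling SNR takes four times as long. If that is impractical, return to a coarser grid.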